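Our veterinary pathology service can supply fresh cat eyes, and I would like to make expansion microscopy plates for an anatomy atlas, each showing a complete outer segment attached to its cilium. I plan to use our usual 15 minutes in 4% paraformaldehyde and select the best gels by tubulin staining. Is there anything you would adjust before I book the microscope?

Your atlas could present preparation damage as feline anatomy. With fixation that brief, dog outer segments swell and break although their cilia look normal. Start from the canine remedy: immerse eyecups in 4% paraformaldehyde for 3 hours, then 2% for 24 hours, keeping the later 90-minute SDS treatment at 95°C. Dog tissue still expands about fourfold, with ciliary proteins in place. Cats may differ, so give the fellow eye your usual treatment. Measure both gels, and pick the schedule whose rhodopsin and cone arrestin outlines best match unexpanded retina.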